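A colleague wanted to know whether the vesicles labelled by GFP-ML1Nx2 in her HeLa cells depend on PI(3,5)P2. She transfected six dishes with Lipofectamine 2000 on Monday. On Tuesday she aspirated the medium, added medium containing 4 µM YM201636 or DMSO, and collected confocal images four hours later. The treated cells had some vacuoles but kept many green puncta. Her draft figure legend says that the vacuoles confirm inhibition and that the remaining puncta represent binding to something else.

The legend goes beyond the evidence, because the cells may not have received 4 µM. One aspiration leaves transfection reagent behind, and YM201636 has been observed to precipitate in its presence. The vacuoles cannot settle the matter. Mild vacuolation occurs in HeLa cells after four hours at 100 nM, one fortieth of her intended dose, whereas the full treatment can nearly eliminate ML1Nx2-labelled vesicles.

She should repeat the experiment with at least three washes before dosing, each with about 2 mL of warm, drug-free complete medium per 35 mm dish. Controls need identical washes, and the inhibitor should be diluted in unused medium.

How much drug is lost has not been established, so she should also check delivery. That means searching for particles absent from transfected DMSO dishes, both after addition and before imaging, and comparing drug-induced vacuoles in mock-transfected and untransfected cells. Precipitate or a weaker mock response warrants more washing before more drug.

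The probe's specificity is disputed, so her interpretation may yet hold. It becomes credible if puncta survive both the corrected treatment and four hours of 30 to 100 nM apilimod.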